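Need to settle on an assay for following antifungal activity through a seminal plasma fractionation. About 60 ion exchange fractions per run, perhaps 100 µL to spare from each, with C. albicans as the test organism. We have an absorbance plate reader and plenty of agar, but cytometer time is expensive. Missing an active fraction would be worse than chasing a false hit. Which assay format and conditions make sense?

Use a two-layer radial diffusion assay at pH 4, with and without EDTA. It's sensitive, takes only 5 µL per well and handles 60 fractions on a few plates. Bound calcium inhibits β-microseminoprotein, a major Candida-killing protein in seminal plasma, so once purified it can look inactive even in acidic, calcium-free buffer.

- Seed washed, log-phase C. albicans at about 10^5 to 4 × 10^5 cells/mL into 1% low-EEO agarose at 42 °C, containing 10 mM sodium succinate, pH 4 (added after melting), and 1% strength Sabouraud broth. Buy agarose if necessary, because agar binds cationic peptides.
- Premix a portion of each fraction with EDTA, roughly equimolar to protein (try 25 µM if unknown).
- Pour about 1 mm deep, punch 3 mm wells, load and incubate for three hours at 37 °C.
- Overlay with double-strength Sabouraud agar and measure zones after 18 to 24 hours.
- Run duplicates, with starting material, matching gradient blanks, EDTA alone (it can inhibit fungi) and a positive control such as histatin 5. A set in 10 mM sodium phosphate, pH 7.4, catches components needing neutral pH.

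Salt also causes missed fractions. Elute with ammonium acetate and lyophilise, or desalt your 100 µL portions, then redissolve at about twice the original concentration.

Large proteins may diffuse poorly, so also test 20 µL of each in a 100 µL dilute broth assay with about 1,000 cells per well, reading OD600 at 24 and 48 hours. Pursue hits from either format and confirm by colony counts at matching pH and EDTA, leaving the cytometer out of it. If activity disappears on fractionation or storage, retest with twofold excess EDTA and its own control, then recombine fractions, including the flow-through, to check for components acting together.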